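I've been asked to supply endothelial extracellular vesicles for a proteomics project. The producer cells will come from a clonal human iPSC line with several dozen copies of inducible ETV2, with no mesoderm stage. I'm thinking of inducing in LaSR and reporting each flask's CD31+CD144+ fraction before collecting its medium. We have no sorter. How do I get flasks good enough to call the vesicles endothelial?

The share of cells that end up endothelial under forced ETV2 depends heavily on the base medium. For clones like mine, LaSR can leave them a minority, while simple DMEM/F12 makes them the great majority. Every cell type in my flask will shed vesicles, so choosing a rich medium for its healthy cultures could spoil the protein list.

I'm tempted to add insulin for survival, but that costs purity. Other labs' results don't all agree, either, so I'll test DMEM/F12, the same with insulin, and LaSR side by side.

I'll plate 250,000 cells/cm² on Matrigel to get an almost closed monolayer overnight, then give 1 µg/mL doxycycline for three days. For each medium I want the double-positive fraction and endothelial cells per cell plated.

Numbers will dip. I'll recover them on collagen IV in hECSR, made from human endothelial serum-free medium, 2% B-27 and 20 ng/mL FGF2, before collecting anything.

I'll scale up in simple DMEM/F12 provided it wins on purity and leaves enough producers. Otherwise I'll keep LaSR and arrange bead enrichment if needed.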